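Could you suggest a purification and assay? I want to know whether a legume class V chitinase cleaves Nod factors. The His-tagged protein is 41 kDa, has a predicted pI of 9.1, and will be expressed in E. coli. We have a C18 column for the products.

You will be tempted to borrow conditions from related enzymes. Borrowed settings underrate any candidate whose working range lies elsewhere. Pectate lyases, which soften plant tissue, differ so much in preferred acidity that a common buffer makes some look almost dead.

Your equivalent is the customary pH 8 extraction and pH 5 assay. A basic chitinase treated that way can cut chitin oligomers yet falsely appear inactive on Nod factors. Assay pH or instability is probably responsible, though the evidence covers only one enzyme.

Before accepting a negative, extract cold at pH 7.5. Immediately mix the nickel eluate with an equal volume of glycerol and bring it to pH 7.0 with 500 mM sodium acetate, pH 4.0. Skip dialysis, letting the assay dilute the imidazole. Incubate fresh enzyme at 0.25 µg/mL with 60 µM Nod factor in pH 7.0 phosphate for 12 hours at 37 °C.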